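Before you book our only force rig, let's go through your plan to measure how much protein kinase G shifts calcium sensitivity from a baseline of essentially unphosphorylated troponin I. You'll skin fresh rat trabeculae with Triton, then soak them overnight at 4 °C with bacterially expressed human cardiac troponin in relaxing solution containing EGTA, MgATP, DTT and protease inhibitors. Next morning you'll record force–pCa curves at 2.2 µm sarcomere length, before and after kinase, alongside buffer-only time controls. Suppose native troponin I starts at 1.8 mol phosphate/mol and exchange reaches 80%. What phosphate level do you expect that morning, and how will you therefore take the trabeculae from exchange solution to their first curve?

Bacterial troponin arrives unphosphorylated, so replacing 80% of the native protein would leave 0.2 × 1.8, or 0.36 mol phosphate/mol. That holds only if no phosphate is added or removed overnight.

Triton removes membranes and most soluble enzymes, but some kinases and phosphatases remain bound to the myofilaments. The incoming troponin I then spends many hours beside them with MgATP available. EGTA suppresses calcium-dependent kinases but would not stop retained PKA, and protease inhibitors offer no protection. Cold slows the reaction, although an overnight soak allows considerable time. Retained phosphatases could push the other way, and I cannot predict the balance. I would therefore not count on 0.36, and the morning level could be substantially higher.

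This matters because PKA and PKG both phosphorylate serines 23 and 24. Any sites filled overnight would already have lowered calcium sensitivity and would be unavailable to PKG, making its effect look too small. The buffer-only controls would share that starting state and could look perfectly stable. Measuring exchange efficiency would not reveal it either. Omitting ATP would prevent new phosphorylation, but would put the trabeculae into rigor and would not ensure removal of the native phosphate.

Going straight from a rinse to the first curve thus carries a real risk of underestimating the shift. I will wash out free troponin, treat with PP2A catalytic subunit, and wash that out thoroughly in relaxing solution before setting the length to 2.2 µm. This may also dephosphorylate other myofilament proteins, so both groups will receive it and the shift will refer to that baseline. I will include the PKA inhibitor peptide PKI from exchange onwards, at a concentration that spares PKG, and book the rig once Phos-tag blots of identically handled trabeculae show essentially unphosphorylated troponin I at the time the first curve would begin.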